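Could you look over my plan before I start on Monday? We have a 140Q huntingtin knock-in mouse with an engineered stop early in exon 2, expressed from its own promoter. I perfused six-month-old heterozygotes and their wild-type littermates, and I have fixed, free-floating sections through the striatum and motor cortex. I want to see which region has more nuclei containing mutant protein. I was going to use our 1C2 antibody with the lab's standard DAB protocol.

You are staining tissue sections, where 1C2 does detect nuclear huntingtin. The concern with such mice arises on direct western blots, where 1C2 can miss the scarce exon 1-sized fragment. That calls for mEM48, nitrocellulose and a repeat-matched size control, although laboratories' results differ and anyone blotting should verify it.

Go ahead with 1C2 and DAB, including your usual antigen retrieval. Process wild-type, known positive and no-primary sections together to confirm specificity. Then count stained nuclei in matched striatal and cortical fields, blind to genotype.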